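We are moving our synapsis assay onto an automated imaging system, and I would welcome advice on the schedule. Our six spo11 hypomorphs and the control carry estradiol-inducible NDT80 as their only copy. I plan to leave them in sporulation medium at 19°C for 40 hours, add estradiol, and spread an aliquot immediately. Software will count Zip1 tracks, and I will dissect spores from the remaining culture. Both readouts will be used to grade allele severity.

Change the strains before you set the schedule. Until estradiol arrives, your cells are effectively ndt80 mutants. A long wait can give some severe hypomorphs widespread synapsis, probably through continued break formation, while leaving others nearly unchanged. Dissection will not provide an independent check, because arrest and release can also turn mostly dead spores into mostly viable ones. The control will look normal either way.

Put the alleles into isogenic diploids with native NDT80. At a constant 19°C, run a time course for each and collect when Red1 staining and synapsis peak. Add a Red1 channel and have the software select nuclei on that signal, imaging more fields until it has at least 100 per sample.

Call zero or one Zip1 track negative, two or more partial, and tracks throughout full. Grade alleles by (partial + full) / Red1-positive nuclei, and also report full / (partial + full). Check the grades at neighboring times. Keep your inducible strains for the separate question of which alleles can synapse when given longer.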